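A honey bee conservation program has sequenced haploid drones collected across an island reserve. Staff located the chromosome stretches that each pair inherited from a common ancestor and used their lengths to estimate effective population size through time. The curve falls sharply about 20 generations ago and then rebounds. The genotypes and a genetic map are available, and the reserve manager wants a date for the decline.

Dating this decline could record a crash that never happened. IBDNe can dip near 20 generations partly because of segments from ancestors less than 1.5 generations back, such as those shared by brother drones, even when calls are accurate. Raising the cutoff from 2 to 4 cM keeps these long segments and worsens older estimates.

1. Simulate a smooth history with your sample size, recombination rate and marker density, saving the genealogies.
2. Remove true segments younger than 1.5 generations and any calls overlapping them in the same pair. Compare IBDNe curves before and after, for both true and called segments. If relatives are responsible, expect a much shallower dip.
3. Real segments have unknown ages, so divide each pair's total shared length by the map length. Prune relatives at several thresholds reaching the sibling range of 0.25 to 0.5. Calibrate this unvalidated proxy in simulation, since overpruning can inflate recent estimates.

Results differ among labs, so check the effect under bee inheritance. Date a decline only with independent evidence.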